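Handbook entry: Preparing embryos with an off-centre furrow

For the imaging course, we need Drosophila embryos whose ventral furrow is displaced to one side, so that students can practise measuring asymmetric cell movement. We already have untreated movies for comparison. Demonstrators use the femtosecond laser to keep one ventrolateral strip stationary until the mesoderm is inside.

Laser anchors made at the epithelium–vitelline membrane interface last through invagination, whereas those made 2–5 μm below the tissue surface resist and then detach.

1. Focus against the membrane, because aiming into the cytoplasm lets movement return toward normal.
2. Refocus along the strip, because the interface curves.
3. Check a kymograph across the strip through all of invagination, because even unanchored flanks start out still.
4. If ventral movement resumes, correct depth first in the next embryo. Verify each preparation, since this guidance rests on experience alone.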